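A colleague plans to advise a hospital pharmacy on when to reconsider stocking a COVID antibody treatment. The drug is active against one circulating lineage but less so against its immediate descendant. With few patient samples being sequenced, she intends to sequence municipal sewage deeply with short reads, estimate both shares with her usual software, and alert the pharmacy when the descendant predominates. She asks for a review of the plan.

Most analysts would begin by fitting one root barcode per lineage. Even at good depth, that moves abundance between neighbors, presumably because circulating genomes stray from their root and share a neighbor's mutations. A common parent can vanish from the report, prompting the pharmacy to drop a useful drug early.

WEPP cuts short-read abundance error to roughly a fifth. She should give it a complete, up-to-date mutation-annotated tree, let it select, prune and refit haplotypes, and then add them up by lineage. Approve the plan with the alert tied to those totals.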